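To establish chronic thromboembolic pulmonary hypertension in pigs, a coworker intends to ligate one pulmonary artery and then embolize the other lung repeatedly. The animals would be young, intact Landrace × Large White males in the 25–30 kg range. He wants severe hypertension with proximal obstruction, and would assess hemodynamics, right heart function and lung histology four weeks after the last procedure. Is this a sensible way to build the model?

Replace the two insults with one, long silk suture delivered by catheter. In these pigs, silk and fibrin plug the large arteries, which remain obstructed four weeks after the last session. Mean pulmonary artery pressure (mPAP) reaches about 50 mmHg, and cardiac output and right ventricular ejection fraction are depressed. Ligation would add chest surgery that his goal does not require.

The revised procedure is as follows.

1. Cut size 0 silk into 15 cm pieces. A session usually takes 15–30.
2. Ventilate the anesthetized pig on room air, keeping carbon dioxide normal.
3. Place a pulmonary artery sheath and drive the pieces through one by one with saline from a 10 mL syringe.
4. Work on the left side in the first week, the right in the second and the left in the third. Keep silk out of the right cranial lobe artery.
5. End the first session when mPAP is over 40 mmHg, the second when it is over 45 and the third when it is over 50. Break off before then if cardiac output drops, mean systemic pressure goes below 60 mmHg or the angiogram shows complete occlusion.
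6. For the first two or three pigs, log the strands used, and take angiograms and mPAP before and after every session and four weeks after the third. Look for persistent proximal blockage and a resting mPAP heading toward 50 mmHg.

He should expect to lose around a quarter of the animals during induction, even when following those limits.

Arterioles thicken in the spared lobe, but he should not attribute this solely to diverted flow, because silk causes a foreign-body reaction and that lobe is also inflamed. Organized thrombi are not dependable. At four weeks there is no right ventricular fibrosis or NT-proBNP rise, and ventricular-arterial coupling is intact, so a project on organized clot or overt heart failure would need a different model. His aims require neither, and he should proceed with silk alone.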